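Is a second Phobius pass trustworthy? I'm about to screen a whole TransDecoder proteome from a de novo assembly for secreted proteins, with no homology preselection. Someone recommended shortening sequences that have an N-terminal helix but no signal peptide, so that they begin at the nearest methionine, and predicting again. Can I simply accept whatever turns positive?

Check a sample first. The loss you're guarding against is real: Phobius assigns an early transmembrane helix to some proteins expected to carry a signal peptide, and a one-pass screen throws them out unannounced. The most plausible reading is that surplus residues from a premature start displace the signal peptide inward. Still, genuine anchors could be mixed in.

The second pass is a practical way to recover candidates among ribbon worm proteins chosen for toxin similarity. Even there, recovering candidates doesn't by itself show that the final list is more accurate. For an unselected proteome like yours, it is the first thing I'd try, with homologs as the judge.

Save your initial positives. For each protein with an early helix and no signal peptide, discard the residues ahead of the methionine closest to the helix, keeping both start coordinates. Predict again, sample the sequences that turn positive and align them with curated homologs. If those relatives are secreted and their N-termini fall near your revised starts, build the step in before your filter and accept the additions as putative secreted proteins.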